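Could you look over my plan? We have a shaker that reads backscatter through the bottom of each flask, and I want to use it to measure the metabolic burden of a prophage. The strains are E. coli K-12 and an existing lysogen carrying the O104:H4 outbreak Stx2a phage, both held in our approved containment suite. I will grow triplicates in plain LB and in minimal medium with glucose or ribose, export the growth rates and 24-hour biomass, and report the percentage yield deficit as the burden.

The 24-hour deficit may mostly represent cells that grew and then lysed. In LB with no inducer, this lysogen can keep pace with its parent, peak as stationary phase begins, and fall to roughly 10-30% of the parent's final optical density (OD), apparently through prophage induction. Your two exported numbers would hide that fall.

1. Run a pilot and export the entire 24-hour trace. Calibrate backscatter against OD, then report doubling time, peak OD, final OD, and fractional loss, 1 − final/peak. Let the pilot set your sampling times.

2. Verify the phage's identity and measure uninduced phage release alongside the pilot. Stx2a phages differ widely, and 933W lysogens can release none detectable. A titer alone cannot tell you whether OD falls.

3. In each medium, run qPCR for a phage gene and a chromosomal reference on the exponential starter and the final whole culture, without pelleting it. Calculate ΔCt = Ct(phage) − Ct(reference) and ΔΔCt = ΔCt(final) − ΔCt(starter). The copy ratio has risen by a factor of 2^(−ΔΔCt).

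4. Read the trace and the ratio together. A decline with a rise of orders of magnitude supports induction, and that deficit should not be reported as metabolic burden.

5. Look for burden in the minimal media. Defects that do not track the copy increases support a separate metabolic cost. If LB carryover gives two growth phases, fit the second.

6. Check by colony PCR that survivors still carry the prophage, and take viable counts across the decline to confirm death.

The evidence for this crash is narrow, and its trigger is unknown. Your shaker's aeration could change the outcome, so rely on your own pilot for timing and depth.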